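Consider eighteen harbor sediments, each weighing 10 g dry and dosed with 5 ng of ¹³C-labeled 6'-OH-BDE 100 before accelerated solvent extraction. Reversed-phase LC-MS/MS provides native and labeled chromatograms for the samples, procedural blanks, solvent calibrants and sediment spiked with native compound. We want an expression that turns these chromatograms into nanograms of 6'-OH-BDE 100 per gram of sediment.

Let N be the native amount and M the added label. Both partly transform into an unidentified OH-pentaBDE that shares their transitions and elutes slightly earlier. Extraction enhances this, so calibrants understate it.

Call the converted fractions f and g. With a common recovery and response factor k, the parent areas are kN(1 − f) and kM(1 − g). Their ratio gives N/M only if f equals g and enough parent remains. Even then, signal and apparent recovery shrink, and a weak native peak can vanish.

If the product responds like the parent, its areas are kNf and kMg. Adding within each channel restores kN and kM, removing both unknown fractions. The procedure follows from this.

1. Compare an extracted spike with a calibrant to find the product in both channels, its retention offset and the approximate fraction converted.
2. Make the window wide enough for both peaks and matrix shifts. Locate the pair from the labeled channel in every injection.
3. Require native peaks to coelute with their labeled counterparts and show the confirmation transition. Inspect the product position even without a parent. Reject other peaks, since other OH-pentaBDEs share these transitions.
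4. For calibrants, blanks and samples, compute R = (native parent + native product)/(labeled parent + labeled product).
5. Fit R = a × (native/labeled concentration ratio) + b. Then C = [(R − b)/a] × M/W, where W is dry mass. Here M/W is 0.5 ng/g.

The equal response assumed above is unverified. Compare the product's share between channels, because disagreement suggests unequal conversion, an impure standard or a coeluting isomer. Flag product-only detections. Sediment results may still be nearly twofold low, so report native spike and label recoveries, both calculated from summed areas. Extend this treatment to other congeners or extractions only if extracted spikes show the same conversion.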